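A microbiologist who sees one plasmid band naturally assumes one plasmid. On pulsed-field gels, however, a large circular plasmid stays in the well until a nuclease opens it, and may then land on a linear plasmid of similar length. Treated and untreated lanes each show a single band, although there are two plasmids.

Any separation can merge things that happen to travel equally far.

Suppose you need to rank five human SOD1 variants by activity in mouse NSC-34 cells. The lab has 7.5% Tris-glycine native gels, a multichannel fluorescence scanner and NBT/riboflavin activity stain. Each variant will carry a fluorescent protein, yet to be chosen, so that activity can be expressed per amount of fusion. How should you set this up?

Each lane will hold two related molecules that answer to one stain, and if they coincide they will be measured together. The fusion corresponds to the known linear plasmid, and mouse SOD1 to the overlooked circle. Host activity would be assigned to the fusion, which should flatter the weakest variants most. Specific probes can distinguish the plasmids, but fluorescence cannot apportion shared activity, so these bands must be physically separated.

Mass alone won't tell you which tag achieves that. On these gels, SOD1-EGFP lies too near mouse SOD1 for reliable densitometry, while SOD1-tdTomato is adequately resolved.

1. Make tdTomato fusions, leaving EGFP for microscopy and denaturing immunoblots.
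2. Include wild type, inactive G85R and untransfected cells.
3. Run at 4°C, at 60 V for 30 minutes and then 125 V for 2.5 hours.
4. Scan, stain and align the images. Both negative controls should lack clearing at the fusion positions; otherwise, adjust gel percentage or run length.
5. Divide background-subtracted fusion clearing by fluorescence, omitting the host band, and normalize to wild type.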